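Can we tell how much has left a place by counting what is still there? Consider tick larvae feeding on a mouse. Subtracting one day's attached count from an earlier one seems to give the number that fed and dropped off. But late or newly visible larvae replace them, so a constant count can conceal successful feeding.

Cultured fly cells present the reverse problem. They begin expelling fluorescent dextran within minutes of swallowing it, so their brightness after a long exposure understates intake. A drug that slows both processes can appear inactive. In each case, one flow can be measured only when the opposing flow is negligible or known.

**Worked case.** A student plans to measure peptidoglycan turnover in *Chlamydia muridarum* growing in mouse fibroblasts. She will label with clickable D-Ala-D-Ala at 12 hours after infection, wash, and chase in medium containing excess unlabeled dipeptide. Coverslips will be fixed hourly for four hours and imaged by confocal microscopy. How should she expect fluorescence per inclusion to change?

Label in the wall is the attached count, and any probe surviving the wash supplies the late larvae. As with dextran, brightness gives only the difference between two flows. Shortening the pulse helps with dextran, but cannot ensure that entry stops during a chase.

In the closely related *C. trachomatis*, retained probe continually relabels the wall, and unlabeled competitor barely interferes. The student should therefore suspect that her total will stay nearly flat even if turnover is fast, inviting the false conclusion that label is merely shared among daughter cells.

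To settle this, she should verify that the reversible inhibitor MP265, at 125 µM, prevents labeling in her species. She should then add inhibitor and vehicle chases, fixing at 0, 5, 15, 30, 45 and 60 minutes and excluding lysis. Extra wells should have the inhibitor removed after an hour. If relabeling is hiding turnover, signal should fall during the block and return over the next 30 to 60 minutes without added probe.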